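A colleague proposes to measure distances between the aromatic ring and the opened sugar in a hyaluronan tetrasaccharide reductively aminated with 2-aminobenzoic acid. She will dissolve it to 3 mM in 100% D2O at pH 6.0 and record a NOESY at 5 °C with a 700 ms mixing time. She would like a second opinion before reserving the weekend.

The plan is sound. This compound does call for pH 9.4 when restraints are wanted from both its aniline NH and the amide NH of its opened GlcNAc. Her solvent, though, is pure D2O, in which both sites will carry deuterium whatever the pH. All of her cross-peaks will come from carbon-bound protons, and her concentration, temperature and mixing time work for those. Making the solution alkaline would gain her nothing. She should reserve the weekend and run it at pH 6.0.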